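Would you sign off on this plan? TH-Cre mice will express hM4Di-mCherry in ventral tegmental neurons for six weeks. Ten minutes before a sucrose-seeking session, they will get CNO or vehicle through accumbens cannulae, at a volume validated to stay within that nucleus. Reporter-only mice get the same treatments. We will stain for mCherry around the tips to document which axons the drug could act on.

Using a receptor's tag to define the reach of a manipulation can mislead, because branches with little receptor go unseen. With systemic CNO, faint dorsal striatal axons may still lose output when their cell bodies are inhibited, so the stain can exaggerate selectivity.

For that to happen, the drug has to reach the cell bodies. Yours goes into the accumbens and stays there, where it can act through hM4Di only on axons that carry it. Receptor distribution is exactly what you need to know, and the fusion reports it.

Run it as written. Stain for mCherry, plot each cannula tip against the labeled field, and describe those fibers as the receptor-bearing axons at the infusion site.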